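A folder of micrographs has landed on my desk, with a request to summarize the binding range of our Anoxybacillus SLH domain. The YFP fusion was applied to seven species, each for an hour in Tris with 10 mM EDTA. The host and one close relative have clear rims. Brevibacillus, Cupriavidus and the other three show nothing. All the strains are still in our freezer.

Cells exposed to EDTA can lose the layer that a probe would have bound. Lipopolysaccharide comes off and S-layers come apart, so these five blanks could mean either no ligand or a removed one. For now I'll write "unresolved."

I'll regrow all seven and label half of each culture untreated, beside an EDTA half. I'm tempted to skip Cupriavidus, but lacking the familiar wall ligand says nothing about its outer surface. Any species whose intact cells label without treatment goes into the range. Only a blank pair earns "no detectable binding."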